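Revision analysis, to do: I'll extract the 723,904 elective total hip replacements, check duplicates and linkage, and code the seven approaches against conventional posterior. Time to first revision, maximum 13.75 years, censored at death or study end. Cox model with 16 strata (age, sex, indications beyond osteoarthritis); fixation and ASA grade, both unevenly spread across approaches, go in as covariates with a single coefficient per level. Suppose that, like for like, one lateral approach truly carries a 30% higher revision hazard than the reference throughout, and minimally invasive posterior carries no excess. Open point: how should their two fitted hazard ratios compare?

Let's size the signal first. If roughly 2% of hips are revised, we have about 14,000 events. An approach contributing 400 has a 95% margin of about 10%, against a true excess of 30%.

Our main concern is giving fixation and ASA constant coefficients when their effects can change over time. Uncemented implants, for example, have more early failures. Because fixation is unevenly spread, an averaged coefficient could leave some confounding, particularly for an approach with shorter follow-up. Suppose, roughly, that uncemented use differs by 20 percentage points and the coefficient is wrong by 0.2 over that approach's follow-up. We get a log-hazard bias of about 0.04, against a signal of 0.26. With similar follow-up, early and late errors largely cancel. ASA should contribute less.

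Deaths also remove many patients over 13.75 years, but censoring them is appropriate for the revision hazard among those still alive. Revisions themselves are too rare to deplete the risk sets much.

We should therefore expect about 1.3 for the lateral approach and about 1.0 for minimally invasive posterior, with the lateral ratio roughly 30% higher. Sampling error will be wider for small groups, while the constant coefficients should shift either estimate by only a few percent.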